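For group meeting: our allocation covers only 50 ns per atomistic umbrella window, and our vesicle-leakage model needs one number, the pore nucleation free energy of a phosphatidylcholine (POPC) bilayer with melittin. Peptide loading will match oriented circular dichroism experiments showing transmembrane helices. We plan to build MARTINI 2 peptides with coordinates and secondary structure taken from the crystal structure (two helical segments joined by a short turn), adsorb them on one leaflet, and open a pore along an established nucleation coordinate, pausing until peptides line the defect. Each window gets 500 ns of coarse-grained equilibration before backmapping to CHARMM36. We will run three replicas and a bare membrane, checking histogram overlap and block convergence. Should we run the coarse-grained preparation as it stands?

The sampling checks are sensible. An established nucleation coordinate limits hysteresis, the bare membrane provides a baseline, and pausing for peptides to line the defect addresses their slow lateral diffusion. Adsorption on one leaflet matches how melittin reaches a vesicle. MARTINI's pore energetics are imperfect, but the final free energy comes from CHARMM36, where water and local lipid packing should relax within tens of nanoseconds.

Peptide conformation and insertion are unlikely to relax that quickly, so the atomistic result will largely inherit them from the preparation. In MARTINI 2, secondary structure is a fixed input that sets both backbone stiffness and bead polarity. Assigning the crystal's short turn therefore does more than reproduce a kink. It installs a permanently more polar, more flexible hinge in the middle of the peptide, which cannot become helical on entering the membrane.

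That hinge could let melittin bend into a U shape or drape over the pore rim with both ends near the original leaflet. Such peptides would still appear to line the defect, although the dichroism at this loading indicates transmembrane helices. The 500 ns equilibration cannot change the assignment, and 50 ns after backmapping is unlikely to straighten a peptide and move its charged terminus across the bilayer. All three replicas could then show good overlap and block convergence for the wrong pore structure, biasing the only number the leakage model receives. Findings are mixed across labs on whether the hinge causes such a bias.

A continuous helix is also an approximation, since real melittin bends near its proline. However, recovering a modest kink in a spanning helix is a local adjustment, much more achievable in 50 ns than reinsertion.

I would not run the preparation as it stands. Assign a continuous helix through the turn, and confirm that pore-lining peptides span the bilayer in the open-pore windows before backmapping and spending the atomistic allocation.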